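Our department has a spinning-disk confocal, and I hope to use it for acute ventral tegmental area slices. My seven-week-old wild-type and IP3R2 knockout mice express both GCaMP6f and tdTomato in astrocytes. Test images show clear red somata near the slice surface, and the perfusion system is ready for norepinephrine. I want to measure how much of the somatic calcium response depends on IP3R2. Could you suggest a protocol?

Begin by demonstrating a wild-type response on this confocal, using 10 μM norepinephrine in TTX. Almost all somata can respond, but the literature is divided for unknown reasons, and a preparation can look silent even at 40 μM. Without this check, a quiet knockout tells you nothing. If wild types fail, image hippocampal astrocytes as a positive control. ATP is a poor substitute because responsive VTA slices may react weakly to it.

Once that works, treat both genotypes identically.

1. Draw somatic outlines in the tdTomato channel, so that cells enter the analysis whether or not they become active.
2. Acquire three GCaMP6f baselines, then apply norepinephrine for three minutes. Make sure wild-type peaks do not saturate the camera.
3. Convert traces to (F − F0)/F0, holding F0 at its pre-drug value to preserve slow rises.
4. Set time zero where the whole field crosses its baseline mean plus two standard deviations. Keep the next 60 seconds, after which activity fades. A responding soma must exceed its baseline mean plus four standard deviations.
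5. Make maximum, area and waveform your main comparisons. Responder percentages can nearly match even when large wild-type oscillations give way to knockout plateaus about a third as tall. Those plateaus also make peak frequency unreliable.
6. To identify the pathway, give a second application after washout, with or without a blocker, and compare second-to-first ratios. Wild-type signals should be nearly lost in prazosin (10 μM). Knockout signals should be lost in cyclopiazonic acid (50 μM, added immediately after the first application) or 2-APB (100 μM). They should survive BTP-2 (25 μM), which controls for the effect of 2-APB on store-operated entry.

These knockout expectations have only limited support, from two-photon imaging. Determine the genotype ratio on your instrument, and restrict your conclusions to bath application at this age.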